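A hasty reader, seeing immune cells display antigens poorly after Sec22b knockdown, would blame the delivery route that Sec22b serves. But certain endosomes needed for display can also vanish, possibly through misrouting, while the usual organelle markers look normal.

Similarly, a mutation used to stop yeast's origin recognition complex from hydrolysing ATP also impairs its DNA binding under demanding conditions, exaggerating the need for hydrolysis. Both interventions reach further than intended because functions share equipment.

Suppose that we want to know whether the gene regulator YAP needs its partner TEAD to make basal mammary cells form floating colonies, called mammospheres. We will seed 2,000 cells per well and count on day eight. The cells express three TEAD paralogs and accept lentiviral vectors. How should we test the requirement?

The tempting tool, the TEAD-binding mutant YAP S94A, would likewise be trusted to break only one thing, leaving any collateral damage to be misread. Its equivalent of the missing endosomes or weakened DNA binding is reduced association with another partner, serum response factor. Spheres would fail, and TEAD would wrongly appear essential.

Because S94A affects both partners, it can even reverse the answer. It abolishes sphere formation and IL6 induction by YAP, while TEAD depletion increases them. Build the experiment around silencing all three paralogs. Compare wild-type YAP with empty vector in silenced and control cells, and confirm that the TEAD targets CYR61 and ANKRD1 decline. If YAP still adds as many spheres, that argues against a requirement. Since knockdowns can stray too, as Sec22b shows, restore an shRNA-resistant TEAD and check that it reverses any change.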